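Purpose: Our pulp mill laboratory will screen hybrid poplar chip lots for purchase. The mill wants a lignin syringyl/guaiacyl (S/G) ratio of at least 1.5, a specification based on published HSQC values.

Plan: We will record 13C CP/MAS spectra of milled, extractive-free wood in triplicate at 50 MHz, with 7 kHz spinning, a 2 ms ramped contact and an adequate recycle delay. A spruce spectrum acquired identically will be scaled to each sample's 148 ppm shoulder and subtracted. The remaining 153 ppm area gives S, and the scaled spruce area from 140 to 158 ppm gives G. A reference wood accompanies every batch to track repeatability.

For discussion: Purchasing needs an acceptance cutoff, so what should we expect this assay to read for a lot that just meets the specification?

The specification comes from HSQC, which distinguishes S from G by their protonated ring carbons, whereas our assay uses the oxygenated ones. The two scales need not agree, so we have to consider what falls within our integrals.

Several possible errors look small. At 50 MHz, spinning at 7 kHz puts sidebands 140 ppm from their parent peaks, which keeps those of the carbohydrates out of our window. Extraction removes most interfering phenolics, and poplar's p-hydroxybenzoate signal near 162 ppm lies mostly outside it. Both integrals represent two nonprotonated carbons per ring, so they should cross-polarize similarly and need no correction for carbon count.

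The spruce subtraction is more troublesome, because it removes S as well as G. Syringyl carbons 3 and 5 appear near 153 ppm when the ring is etherified at position 4, but near 148 ppm when it carries a free phenol. By scaling spruce to the whole shoulder, we take those phenolic units out of S and credit them to G. Spruce also has intensity at 153 ppm, so an oversized subtraction removes some etherified S too. Both effects lower our ratio, although laboratories have reported mixed results on this underestimate.

For illustration, a lot with 60 S units and 40 G units has a true ratio of 1.5. If a tenth of its S is counted as G, we read 54 over 46, or about 1.2. If a fifth is, we read about 0.9, even before the extra loss at 153 ppm. HSQC can also favor the more mobile, syringyl-rich chains, which would widen the gap. Our triplicates and reference wood would repeat this bias faithfully without revealing it.

We should therefore expect a borderline lot to read well below 1.5, plausibly around 1. We can be confident of the direction, but the size is too uncertain to buy on, and using 1.5 directly would risk rejecting good chips. Before giving Purchasing a number, we should run both methods on several poplar lots spanning the specification, using the HSQC procedure behind it, and set the cutoff at the CP/MAS reading that corresponds to an HSQC ratio of 1.5.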